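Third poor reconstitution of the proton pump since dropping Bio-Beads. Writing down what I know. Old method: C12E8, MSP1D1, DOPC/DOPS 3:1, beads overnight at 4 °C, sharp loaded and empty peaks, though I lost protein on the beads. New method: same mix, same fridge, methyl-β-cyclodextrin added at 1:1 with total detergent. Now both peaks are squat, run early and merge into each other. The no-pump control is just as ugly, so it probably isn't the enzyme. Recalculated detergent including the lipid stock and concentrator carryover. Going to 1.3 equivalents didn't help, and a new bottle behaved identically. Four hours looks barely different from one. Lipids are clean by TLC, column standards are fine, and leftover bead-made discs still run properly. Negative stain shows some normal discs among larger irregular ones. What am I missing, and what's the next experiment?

My best bet is the fridge. Beads take hours, whereas cyclodextrin captures detergent almost instantly, and cold lipids probably exchange too slowly to keep up, even though DOPC and DOPS remain fluid. You get fewer, less uniform discs, which more reagent or time does little to fix.

Next, split a no-pump mix. Prewarm one aliquot for five minutes at 30 °C, add one equivalent of cyclodextrin, mix immediately and hold for 10 to 15 minutes. Then chill, spin and run SEC cold. Compare with your 4 °C method and beads, looking for a taller, narrower, later A280 peak. If it works, repeat with pump and check activity after resolubilising, using a lower temperature if it suffers.

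If warming isn't enough, try 25% less lipid, since the beads may have adsorbed some, or the same cyclodextrin in ten portions over three hours, though that's unproven. Then chase with beads, since improvement would suggest leftover C12E8. Your fallback is the old method with fewer beads, added in stages to limit pump loss.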